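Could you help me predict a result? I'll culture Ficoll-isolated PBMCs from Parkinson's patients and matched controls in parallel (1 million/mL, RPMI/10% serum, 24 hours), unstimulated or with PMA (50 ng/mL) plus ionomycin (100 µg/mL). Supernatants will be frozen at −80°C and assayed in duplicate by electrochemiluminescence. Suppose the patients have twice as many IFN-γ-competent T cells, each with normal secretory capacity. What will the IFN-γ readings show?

As written, the stimulated wells will probably show little IFN-γ in either group, and you are unlikely to recover the twofold difference. Unstimulated wells should also read low, near the detection limit.

The cause is the ionomycin concentration. The usual dose with PMA is about 0.5–1 µg/mL, so 100 µg/mL (roughly 140 µM) is at least a hundred times too high. Some cell death is normal after 24 hours of PMA and ionomycin, and at standard doses it would not spoil the comparison, because the cells secrete abundantly first. At this dose, however, calcium overload and mitochondrial and membrane damage should kill most cells early, and 10% serum is unlikely to bind enough to protect them. IFN-γ requires hours of new transcription and translation. Resting T cells store very little, so leakage from dying cells will not replace the lost secretion. Treating both groups alike does not help when the responding cells are lost from both.

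Check whether the protocol meant 1 µg/mL or 100 ng/mL, or whether the figure describes a stock solution. Before using patient samples, run a short titration around 0.25–1 µg/mL on control PBMCs, measuring viability and IFN-γ.

With the dose corrected, expect strong induction in both groups and roughly twice as much IFN-γ in patients on average, somewhat less if NK cells contribute substantially. Dilute the stimulated supernatants to keep them within the assay's range.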